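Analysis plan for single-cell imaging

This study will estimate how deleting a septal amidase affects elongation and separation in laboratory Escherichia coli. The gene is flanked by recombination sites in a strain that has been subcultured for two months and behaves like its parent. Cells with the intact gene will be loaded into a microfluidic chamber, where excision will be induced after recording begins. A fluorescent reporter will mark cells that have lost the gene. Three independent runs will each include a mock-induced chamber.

The natural first analysis is to compare deleted lineages with mock-induced controls, and we will use it. It would risk understating severity if the cells had already been propagated without the amidase. Such mutants can improve within a handful of passages with no detectable suppressor, although the evidence is qualitative and from a single species. Here the gene remains intact until the camera is running. The two months of subculture therefore gave no opportunity to adapt to its absence, and no comparison of early and late stocks is required.

We will align lineages to the appearance of the reporter and calculate elongation rate, time from constriction to separation, and cells per chain for each subsequent generation. Results will be shown over time, because enzyme made before excision must be diluted or degraded. Chains extending beyond the field will be retained as minimum lengths.

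For each trait, we will calculate the difference from the control within each run and summarize it across runs, treating the run as the replicate. These differences will be reported as the early effects of gene loss.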